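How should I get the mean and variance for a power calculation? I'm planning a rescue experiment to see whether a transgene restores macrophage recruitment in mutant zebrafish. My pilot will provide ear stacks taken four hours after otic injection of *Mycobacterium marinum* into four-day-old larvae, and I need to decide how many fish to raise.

Settle the counting region first. At that age macrophages cluster around the vesicle, so interior counts would power your experiment for only part of the response.

Include mock injections and neighbouring tissue in the pilot. If many recruits sit outside, try interior plus a band covering the excess over mocks. This is unvalidated, so fix the band beforehand and check other widths. Alternatively, pilot at three days, when four-hour interior counts work.

Calculate sample size from the age and region you will actually use, with mocks for every genotype.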